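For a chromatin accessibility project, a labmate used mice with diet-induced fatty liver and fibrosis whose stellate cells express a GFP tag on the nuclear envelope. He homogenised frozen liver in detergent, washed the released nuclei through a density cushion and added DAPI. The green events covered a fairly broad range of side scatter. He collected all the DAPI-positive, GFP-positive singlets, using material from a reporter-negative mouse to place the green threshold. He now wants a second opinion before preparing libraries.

Fibrotic liver, stellate cells and a green gate do bring a particular difficulty to mind. When whole hypertrophied stellate cells are selected by the autofluorescence of their retinoid droplets, the events with the most side scatter tend to arrive opaque and without distinct droplets. Anyone who needs those cells intact should cap the scatter and take the middle band.

Here, however, the tissue was lysed in detergent and the nuclei were washed. The cytoplasm and its droplets were removed deliberately, and the green signal comes from a nuclear tag. There is no droplet structure to preserve and no reason to treat the upper part of this cloud as opaque cells. His ordinary nuclear gate is the right one.

The routine is as follows:

1. Keep the nuclei cold in a buffer suitable for the chromatin assay, and strain out aggregates before loading them.
2. Draw a generous forward- and side-scatter gate that removes fine debris while retaining the nuclear population.
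3. Select DAPI-positive events, which separates nuclei from fragments that contain no DNA.
4. Remove doublets by comparing pulse area with width or height. This matters because a tagged nucleus can carry an untagged neighbour into the tube.
5. Set the GFP threshold with reporter-negative nuclei prepared in the same way, ideally from equally diseased liver so that the background is comparable.
6. Collect the whole GFP-positive singlet population into cold buffer.
7. Inspect an aliquot for single nuclei with smooth outlines, count them, and load the amount specified by the library protocol.

He has already made the important gating choices correctly. Restricting collection to medium scatter would cost him material and could favour some stellate nuclei over others, with no reason to expect better libraries. Once the routine inspection and count are satisfactory, he should start the library preparation.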